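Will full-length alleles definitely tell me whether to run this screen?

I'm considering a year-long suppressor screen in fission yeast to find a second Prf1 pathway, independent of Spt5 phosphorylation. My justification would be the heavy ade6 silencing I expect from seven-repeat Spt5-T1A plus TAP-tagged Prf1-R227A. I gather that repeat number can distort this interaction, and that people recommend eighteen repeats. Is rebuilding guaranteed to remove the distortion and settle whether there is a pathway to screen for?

Best answer: For those alleles and that reporter, rebuilding does remove the strong synergy. It won't by itself prove that there is only one pathway.

Your proposed strain is a triple mutant, because shortening is a functional change. Expect roughly three quarters of its colonies to silence, whereas the eighteen-repeat double resembles the singles. The usual controls give no warning: seven unsubstituted repeats look wild-type, and T1A alone gives a few percent at either length. Your screen could therefore spend a year recovering suppressors of a defect that depends on the truncation.

Here is what to do first.

1. Have an eighteen-repeat array synthesized with T1A in every repeat, and put it at the endogenous locus.

2. Assay wild type, both singles and the double side by side, at both lengths. Combine tagged wild-type Prf1 with each array allele too, since the tag can imitate the binding mutation.

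3. Include Prf1-R227A with seven unsubstituted repeats. The synergy might require all three changes or only shortening plus R227A, and this strain distinguishes those possibilities.

4. Plate about 1,000 cells per genotype in each of three or four replicates, and report intervals. With negligible background, compare the double with a + b − ab for independence and about max(a, b) for epistasis, where a and b are the single frequencies. At a few percent these predictions are close, so a nonsignificant difference may leave additivity open.

5. Read the eighteen-repeat result alongside binding evidence and a second phenotype, such as cell separation. Use the tag control there as well, because at native length R227A adds nothing evident to the separation defect beyond tagged wild-type Prf1.

Epistasis would support a shared pathway. Even native-length synergy would only make separate contributions more plausible, since partial-function alleles in one pathway can synergize. Don't commit the year on the strength of the seven-repeat strain. Build the eighteen-repeat set first.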